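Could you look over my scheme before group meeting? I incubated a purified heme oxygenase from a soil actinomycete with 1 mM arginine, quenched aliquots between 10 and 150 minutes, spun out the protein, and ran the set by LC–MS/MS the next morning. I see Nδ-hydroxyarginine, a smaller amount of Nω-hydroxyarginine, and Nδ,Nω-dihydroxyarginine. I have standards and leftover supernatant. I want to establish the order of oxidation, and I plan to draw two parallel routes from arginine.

Hold off on the second route. Dihydroxyarginine can lose a hydroxyl without enzyme, so your Nω isomer could come from the final product. A no-enzyme control would miss this because it never contains that product.

1. Repeat the time course, injecting each sample after the same short delay. Distinguish the isomers with MS/MS fragments checked against your standards.
2. Most importantly, leave those protein-free supernatants at room temperature with an internal standard, and reinject after a few hours, a day and a week. Anything that grows as dihydroxyarginine (D) falls has a nonenzymatic source.
3. Using calibrated concentrations, fit D(t) = D₀exp(−kt) and calculate f, the isomer gained divided by D lost. Breakdown contributes roughly f·k·∫D dt over incubation and handling, although decay may differ before quenching. A clear excess suggests another source.
4. Supply each isomer as substrate, and check whether Nω lags behind D at early times.

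If breakdown accounts for it, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine, with a dashed arrow onward to Nω labeled "proposed nonenzymatic breakdown." A direct route needs independent evidence.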